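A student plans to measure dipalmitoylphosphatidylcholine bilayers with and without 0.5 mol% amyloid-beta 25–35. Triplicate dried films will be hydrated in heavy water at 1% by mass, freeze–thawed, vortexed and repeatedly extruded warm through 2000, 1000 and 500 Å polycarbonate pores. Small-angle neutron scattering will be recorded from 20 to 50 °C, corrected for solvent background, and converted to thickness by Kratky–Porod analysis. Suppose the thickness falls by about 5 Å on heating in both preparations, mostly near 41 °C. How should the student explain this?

The temperature is the main clue, since DPPC melts at about 41 °C, with only a small shift in heavy water. Below that, its chains are largely extended and tightly packed. Above it, they acquire gauche kinks and each lipid occupies considerably more area. Because the molecular volume rises by only a few percent, the bilayer must thin.

The one artefact I would weigh is residual stacking. Multilamellar DPPC gives a Bragg peak near 0.1 Å⁻¹, which can intrude on the Kratky–Porod fitting range, and its spacing changes on melting. To manufacture a 5 Å step, though, stacks would have to contribute appreciably to the scattering in both preparations, which should produce a visible shoulder or curvature in the plot of ln(Iq²) against q². Freeze–thawing followed by repeated warm extrusion down to 500 Å gives predominantly single-walled vesicles, and at 1% lipid there is little crowding to encourage restacking. A small remnant could nudge the absolute thickness, but is unlikely to create a change of the expected size at the expected temperature. The linearity of the existing plots will show this without another experiment.

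The student should explain the result as the main gel-to-fluid transition of DPPC, passing through the ripple phase just below it, with chain disordering and lateral expansion thinning the bilayer by about 5 Å. That is a reasonable magnitude for a Kratky–Porod thickness, which reflects neutron contrast and so also responds to headgroup hydration. Because the same fall occurs without peptide, it belongs to the lipid. At 0.5 mol%, amyloid-beta 25–35 leaves this thinning and its temperature essentially unchanged within the resolution of the measurement, and any subtler effect should be sought by comparing the two preparations at matched temperatures.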